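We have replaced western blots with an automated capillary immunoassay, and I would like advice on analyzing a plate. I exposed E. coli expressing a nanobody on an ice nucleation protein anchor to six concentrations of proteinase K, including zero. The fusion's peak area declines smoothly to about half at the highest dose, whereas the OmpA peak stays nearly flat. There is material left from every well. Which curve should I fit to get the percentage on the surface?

You need another curve before fitting anything. If this fusion compromises the outer membrane, increasing doses will digest more internal protein and also produce a smooth decline. Flat OmpA does not exclude this, because it can persist while soluble periplasmic contents fall by close to half. Precise peak areas cannot reveal where cleavage occurred.

1. Run the leftover material with an antibody to the soluble periplasmic chaperone SurA.
2. At each dose, divide the fusion and SurA areas by their own zero-enzyme values to obtain F and S.
3. Plot both with variation from independent cultures. Overlapping curves mean you have no demonstrated surface pool. A fusion curve running clearly beneath SurA's supports one.
4. Where they separate and SurA remains high, use 1 − F/S as a rough guide. It presumes that hidden fusion is digested as readily as SurA, which has not been validated.
5. Check your interpretation by antibody staining of cells that have not been permeabilized, including one control with external cargo and one with periplasmic cargo.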